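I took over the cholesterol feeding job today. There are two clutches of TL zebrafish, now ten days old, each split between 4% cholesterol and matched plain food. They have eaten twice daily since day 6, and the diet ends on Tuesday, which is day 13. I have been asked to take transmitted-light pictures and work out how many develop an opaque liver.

My first thought was to take pictures on Tuesday, before they burn off any fat. But these livers actually darken over two days without food, and I could overlook up to about a third of responders. Wednesday would gain me little, and richer food would not solve it. I need Thursday.

I will feed at 07:30 on Tuesday, move everyone to clean water at 09:30, and label the tanks so nobody feeds them. At 09:30 on Thursday I will anesthetize and image, with lamp, exposure and white balance locked. Besides calling each liver opaque or clear, I will calculate mean liver gray divided by mean neighboring muscle gray, which falls as the liver darkens.

Could hunger alone do this? It can, so my controls get the same fast and must stay clear. I will also stain a few larvae with Oil Red O.

The evidence for the timing is slim, so I will follow some in separate wells at 0, 24 and 48 hours. My write-up will say fasting-associated steatosis after 48 hours.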